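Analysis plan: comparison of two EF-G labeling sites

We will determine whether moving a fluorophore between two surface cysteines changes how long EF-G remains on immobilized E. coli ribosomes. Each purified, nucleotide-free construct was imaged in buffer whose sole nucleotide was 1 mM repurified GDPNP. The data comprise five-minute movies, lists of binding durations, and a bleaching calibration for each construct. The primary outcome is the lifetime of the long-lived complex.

Stall durations can depend on nucleotide composition, because bound EF-G appears to escape by trading GDPNP for GTP. When both are supplied, a higher analog share therefore prolongs stalls. Our buffer contains no GTP, so this escape is unavailable and no ratio titration is needed.

We will fit each construct's dwells by maximum likelihood, including a fast exponential component if needed and censoring events cut off by the movie's end. We will then subtract each bleaching rate from the corresponding slow rate and compare the resulting lifetimes, with 95% intervals, at 1 mM GDPNP.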